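To count how often mobile SVA elements carry neighbouring DNA with them, analysts search for extra sequence in each insertion. Demanding a long, uniquely mapping segment loses real events. Short segments can instead be checked against possible parent elements.

To identify proton currents, physiologists usually require adequate size and the expected reversal voltage. In tiny tumour immune cells, leak would probably make many genuine recordings fail, so pH and blocker responses are used. Both remedies test doubtful cases directly.

**Exercise**

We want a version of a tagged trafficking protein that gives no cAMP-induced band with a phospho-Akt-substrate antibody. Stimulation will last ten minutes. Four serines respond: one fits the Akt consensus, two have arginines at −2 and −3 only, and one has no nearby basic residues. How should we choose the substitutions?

**Solution**

We must draw up a shortlist, and admitting only perfect examples would omit working imperfect ones. Full consensus would act like the length or current threshold, with the two PKA-type serines as its casualties. The resulting construct would probably still give a band.

Akt-substrate antibodies can detect sites lacking the −5 arginine, so expect to need combined mutations. Shortlist all three serines with upstream basic residues. Replace them with alanine singly and in combination, and compare stimulated and unstimulated samples with wild type, normalising to total protein. Keep the mutant whose induction reaches background, after checking that it still functions.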